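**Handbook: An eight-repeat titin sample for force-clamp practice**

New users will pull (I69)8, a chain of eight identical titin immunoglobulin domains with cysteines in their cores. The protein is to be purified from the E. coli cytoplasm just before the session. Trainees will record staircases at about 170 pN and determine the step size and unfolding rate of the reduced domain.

Buried titin cysteines call for copper with peroxide when disulfides are wanted. This session measures reduced I69, which standard purification already supplies.

1. Purify by affinity and size exclusion as usual, with no further treatment, since the protein leaves the cytoplasm reduced.
2. Use it fresh, because I69 can form its bond spontaneously, as happens in crystallography samples.
3. Hold the force until unfolding is complete, so that slow events are counted.
4. Select the steps of about 26 nm, which mark reduced domains, and fit their unfolding times to obtain the rate.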